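It's easy to misread the slow brightening when a fluorescent nucleotide competes with an unlabelled one for the protein KRas. You'd say it's all the rival being replaced. But the protein can cause slow brightening with no rival present, probably as an inactive fraction becomes able to bind. Ignoring this should exaggerate the rival's binding rate.

More generally, treat a mixed sample as uniform, and the minority's behaviour ends up in your constants.

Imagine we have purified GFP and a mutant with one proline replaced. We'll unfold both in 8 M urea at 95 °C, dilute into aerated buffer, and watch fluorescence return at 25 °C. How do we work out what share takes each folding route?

If we suppose that every molecule needs only to fold, any that need a further step will distort our folding parameters. Corresponding to the inactive KRas, there is probably immature GFP, which must still oxidise its chromophore. Expect around 10–20% of recovery at about 0.02 min⁻¹, even though we never reduced it. We could mistake that for another folding route and shrink both real shares.

With KRas you can leave out the rival. Here we isolate the extra step by making the whole sample take it. Denature each variant with 5 mM dithionite, dilute into buffer lacking it, and measure reoxidation. Record ordinary recovery for five of those half-times, and fit three exponentials freely. If the third rate matches, calculate the shares from the other two amplitudes alone.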